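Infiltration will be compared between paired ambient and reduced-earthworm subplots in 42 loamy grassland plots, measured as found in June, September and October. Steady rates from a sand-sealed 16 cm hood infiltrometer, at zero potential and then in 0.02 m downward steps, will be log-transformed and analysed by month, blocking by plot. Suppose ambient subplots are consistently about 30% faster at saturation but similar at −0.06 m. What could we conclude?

The obvious reading is that earthworms increase infiltration through large pores. At zero potential, pores of all sizes can conduct water, whereas at −0.06 m those wider than roughly 0.5 mm have emptied. An advantage that disappears under this slight tension therefore lies in macropores, such as burrows and gaps between casts. We will test it as a treatment by potential interaction within each month and report the back-transformed ratios with confidence intervals. The intermediate steps will show whether most of the advantage is lost by −0.02 m, implicating pores wider than roughly 1.5 mm.

Measuring the soil as found could undo this reading if the difference really came from initial moisture, since dry soil draws water in faster and may crack. For that to happen, ambient subplots would have to be systematically drier than their partners across 42 plots and three months. Yet each pair shares its weather and soil, and running to a steady rate removes much of the early capillary uptake. Any remaining difference in capillary pull should also appear at −0.06 m, where the rates are similar. Seasonal wetting and cracking may shift both members of a pair, but comparisons within plot and month allow for that. Moisture is therefore a source of scatter and of differences between months, and an implausible explanation for this pattern.

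The macropore reading holds. We would conclude that ambient earthworm populations sustain about 30% faster saturated infiltration than reduced populations in this loamy grassland, from early summer into autumn, through flow in pores wider than roughly 0.5 mm, with no detectable change in flow through the finer matrix.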